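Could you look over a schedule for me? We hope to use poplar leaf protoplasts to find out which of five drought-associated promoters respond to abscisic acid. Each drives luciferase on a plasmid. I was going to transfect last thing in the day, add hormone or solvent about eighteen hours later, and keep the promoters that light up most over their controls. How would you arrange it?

A transient reporter can grow brighter while becoming less responsive. ARR5 luciferase does so overnight in Arabidopsis suspension-culture protoplasts, conceivably because stored-up enzyme obscures the induction, and it responds much better from six hours. Whether your poplar constructs follow suit needs checking before you discard any. Transfect in the morning, using one protoplast batch, and start replicate solvent and abscisic acid wells at six to eight hours. Start matching wells at eighteen. For each promoter, subtract solvent from treated light, and adopt the start where that difference stands furthest above the replicate scatter.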